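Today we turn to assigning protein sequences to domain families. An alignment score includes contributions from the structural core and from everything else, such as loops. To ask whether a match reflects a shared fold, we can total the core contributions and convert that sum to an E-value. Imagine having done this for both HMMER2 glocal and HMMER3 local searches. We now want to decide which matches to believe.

The natural move is to pick one E-value for everything. But the programs align, score and report differently, so equal numbers carry unequal evidence. Intuition says that discarding loop penalties should flatter HMMER2's false matches most. In practice, the false matches HMMER3 reports tend to appear more significant.

Let known structures set each threshold. Assign every superfamily all of its domain models, search its sequences against the full library, and call matches to other models negatives. Rescore those, and rank them separately by program, smallest core E-value first. If you can tolerate one reported negative in a hundred passing, take the value one hundredth of the way down each list.

Plan on HMMER3 needing a threshold two or three powers of ten smaller. The evidence for that size is slim, so measure errors and sensitivity on superfamilies excluded from calibration, and repeat whenever your setup changes.

Also give the counts. HMMER2 can report many more negatives, so a lower passing fraction may still mean more errors. None of this ranks overall accuracy or describes ordinary E-values.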